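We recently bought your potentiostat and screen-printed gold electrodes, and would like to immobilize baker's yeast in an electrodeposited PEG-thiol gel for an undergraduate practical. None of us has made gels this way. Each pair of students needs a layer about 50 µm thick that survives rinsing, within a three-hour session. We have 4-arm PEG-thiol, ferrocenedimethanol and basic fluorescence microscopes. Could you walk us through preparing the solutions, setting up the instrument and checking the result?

Start with 50 mg/mL PEG-thiol, 5 mM ferrocenedimethanol and a 60 second deposition. The electrode oxidizes the mediator, which links the thiols into a disulfide gel around the yeast. Thickness depends on your setup, so calibrate it before class.

Prepare 10 mM ferrocenedimethanol (2.5 mg/mL) in PBS at pH 7.4, warming or sonicating to dissolve it. Rehydrate dried yeast for 15 minutes, wash twice, and resuspend in PBS at an OD600 of about 4. Just before use, each pair dissolves 10 mg of PEG-thiol in 100 µL of mediator solution and adds 100 µL of yeast, enough for three or four electrodes. Weigh the portions beforehand and keep them dry and frozen, because dissolved thiols oxidize in air.

Connect a rinsed electrode and cover all three contacts in the sensing area with about 50 µL of mediator solution. Run a cyclic voltammogram from -0.1 to +0.6 V at 50 mV/s, looking for a smooth pair of peaks. Replace the drop with freshly mixed yeast suspension, select chronoamperometry, and hold +0.6 V against the printed reference. The current should fall and level off. Dip gently in PBS three times and keep the gel wet.

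Yeast should remain over the working electrode and rinse away elsewhere. A control with no voltage makes this convincing. The electrodes are opaque, so stain with calcofluor white for a DAPI filter, or fluorescein diacetate for a GFP filter. To estimate thickness, focus on the gold and then the highest cells, and multiply the fine-focus travel by 1.33 for a dry objective.

In your trial, compare 30, 60, 120 and 240 seconds with yeast present and choose the time closest to 50 µm. Keep the mediator at 5 mM, since live cells may compete for its oxidized form, and a more dilute mix could pass current with little gel even on longer runs. If gels are soft, double the PEG. If they peel off intact, use fresh electrodes and gentler dipping. Allow students 45 minutes for preparation, 30 for deposition and an hour for staining and imaging, and keep a few spare gels ready in PBS.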